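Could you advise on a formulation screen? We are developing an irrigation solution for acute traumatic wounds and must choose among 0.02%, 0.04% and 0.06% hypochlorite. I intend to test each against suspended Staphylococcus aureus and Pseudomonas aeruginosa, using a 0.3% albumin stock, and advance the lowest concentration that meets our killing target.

That risks choosing too little hypochlorite. With dilute chlorine rinses, low albumin overstates killing by several log10 versus equally diluted acute exudate. Albumin plus erythrocytes, despite exudate-like protein, understates it for hypochlorite labelled <0.08%.

Suspend your bacteria in peptone broth and add albumin, giving final levels of 2 g/L peptone and 0.3 g/L albumin. This approximation is known for two existing rinses, so also test equal inocula in standard diluent with unchanged albumin. Clearly weaker killing in broth shows load dependence, without proving which matches wounds. Select your concentration from the broth series.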